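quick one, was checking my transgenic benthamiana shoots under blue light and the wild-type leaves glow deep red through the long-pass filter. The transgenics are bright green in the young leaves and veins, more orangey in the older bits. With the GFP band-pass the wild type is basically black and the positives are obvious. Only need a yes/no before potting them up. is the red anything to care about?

No, the red is normal, so go ahead and pot them up. It's chlorophyll fluorescence, which your long-pass filter lets through and your band-pass blocks. Older leaves look orange because their GFP signal is weaker relative to the chlorophyll, and the green and red mix.

Once they have roots, rinse off the agar and keep them covered for about a week, opening the lid gradually. Note the brightest lines on the labels now, since they're harder to get under the microscope in pots.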